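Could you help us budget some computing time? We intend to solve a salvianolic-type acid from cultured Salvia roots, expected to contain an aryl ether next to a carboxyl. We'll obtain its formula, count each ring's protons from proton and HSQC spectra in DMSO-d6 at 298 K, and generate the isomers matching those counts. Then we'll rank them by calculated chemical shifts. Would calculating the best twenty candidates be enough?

Before choosing a number, look at how candidates get onto the list. You are using an observed count as an exact constraint. Whenever detection can be incomplete, such a filter can discard the truth at the outset, and a later ranking will still produce a winner from what remains.

Here the filter is the number of protons per ring. In DMSO-d6, these acids can have aromatic and oxymethine signals broadened beyond recognition amid otherwise sharp peaks, possibly through exchange among hydrogen-bonded forms. HSQC at the same temperature can miss them too. A trisubstituted ring would enter your search as tetrasubstituted, and neither twenty candidates nor two hundred would include the right one.

Spend a little spectrometer time first, because that count only tells you the fewest C–H protons the compound can have. Add a few microlitres of D2O to the sample and integrate again, including any emerging broad peaks. Subtract the C–H and exchangeable protons from the formula, and don't let the software assign the remainder to hydroxyls. Where carbons or correlations are still lacking, acquire HSQC and HMBC at about 328 K. Once the atoms balance, fix the ring patterns, connect the units by HMBC and NOESY, and budget for the isomers that survive.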